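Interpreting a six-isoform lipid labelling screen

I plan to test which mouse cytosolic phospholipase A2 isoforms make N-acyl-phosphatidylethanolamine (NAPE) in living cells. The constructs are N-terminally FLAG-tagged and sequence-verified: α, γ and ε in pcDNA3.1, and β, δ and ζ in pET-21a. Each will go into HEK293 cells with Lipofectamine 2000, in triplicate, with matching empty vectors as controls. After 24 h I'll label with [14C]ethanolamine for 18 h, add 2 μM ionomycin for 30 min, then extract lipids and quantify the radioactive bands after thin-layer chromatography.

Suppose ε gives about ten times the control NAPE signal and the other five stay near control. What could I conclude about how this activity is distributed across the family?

Let's start with what has to happen before a band appears: each plasmid must be transcribed in a human cell. In pcDNA3.1, the CMV promoter should give us plenty of α, γ and ε over the roughly 42 hours available. But pET-21a is a bacterial vector with a T7 promoter, and HEK293 cells have no T7 RNA polymerase. We should expect essentially no β, δ or ζ from those plasmids, however correct their sequences.

Could stray transcription rescue them? If we set background at one unit, ε adds nine. An equally active isoform expressed at a generous rough guess of 1% of that level would add 0.09, giving about 1.1 times control. We would call it inactive, and the matching empty vector would give us no warning.

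We also need to weigh formation against breakdown, because the band shows net NAPE accumulation. That hardly threatens a tenfold rise, but weak synthesis by α or γ could be hidden by turnover.

So we could conclude that ε promotes NAPE accumulation in ionomycin-treated cells, and that α and γ produce little under these conditions, provided an anti-FLAG blot shows comparable full-length protein. We could not call ε unique in the family, because β, δ and ζ would be effectively untested. Let's move those three into pcDNA3.1 with a Kozak sequence, confirm expression of all six, and then run the screen.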